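Conventional heating and freezing act selectively. Because biological structures differ in what they can endure, a preparation may retain its substance while losing a function.

Pig intestinal contents provide one example. The cereal fibre β-glucan thickens liquids, but after frozen storage and gentle thawing its contribution can be undetectable, probably because it has aggregated. An effective dietary ingredient is then recorded as ineffective.

Membranes made from endosomes, the cell's uptake compartments, provide another. If the endosomes have been frozen, virus particles can attach normally and yet fail to fuse, possibly owing to faulty membrane formation. In each case, handling produces a convincing negative result.

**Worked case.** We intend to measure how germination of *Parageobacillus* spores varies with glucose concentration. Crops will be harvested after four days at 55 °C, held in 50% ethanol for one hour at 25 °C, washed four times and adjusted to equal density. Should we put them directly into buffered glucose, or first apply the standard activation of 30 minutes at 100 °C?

The second option adds a severe temperature step on the strength of convention, which puts the least robust activity at risk. Heating occupies the place of frozen storage, and the response to sugar that of thickening or fusion. Its loss would give a flat concentration curve, suggesting falsely that the strain cannot sense glucose.

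The resemblance is one of pattern only, and avoiding heat is not a universal rule here. Heat activates water-washed spores, and ethanol activates them too. It is ethanol followed by heat that lowers four-hour germination to 5% or less, even in washed preparations that would otherwise exceed 95%. The two treatments are alternatives.

Take the direct route, since the ethanol supplies the activation. Incubate at 55 °C, including zero and 100 mM glucose in the series, and score 100–150 spores at the start and at four hours, counting dark and grey ones as germinated. Reserve heat activation for crops purified in water alone.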